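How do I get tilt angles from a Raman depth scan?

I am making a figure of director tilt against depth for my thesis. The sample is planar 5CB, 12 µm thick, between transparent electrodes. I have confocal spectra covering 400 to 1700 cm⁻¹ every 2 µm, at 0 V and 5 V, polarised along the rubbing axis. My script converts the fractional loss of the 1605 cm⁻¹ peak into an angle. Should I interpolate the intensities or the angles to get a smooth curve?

Fix the script's input before interpolating either. It treats all lost intensity as tilt, but turning the director also changes the refractive index. That shifts and smears your focus, altering the signal by a depth-dependent amount. Much of your curve's shape could come from this, even if it looks like sensible anchoring.

Your spectra already include the remedy, which is the polarisation-insensitive 625 cm⁻¹ band.

1. Check that it stays level as you rotate the polarisation on an evenly aligned, untwisted cell. If it varies with orientation, you cannot use it.
2. In each spectrum, divide the 1605 cm⁻¹ area by the 625 cm⁻¹ area, and call the result q.
3. At each depth, calculate R = q(0 V)/q(5 V), propagating the noise in both peaks.
4. Give your script 1 − 1/R as the fractional loss.

Inspect q(0 V) as well, since the conversion should not assume identical starting order if it differs with depth. Then plot the angles as points with error bars. Each remains an average over the focal volume, so no interpolation will reveal a thin layer pinned at the wall.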